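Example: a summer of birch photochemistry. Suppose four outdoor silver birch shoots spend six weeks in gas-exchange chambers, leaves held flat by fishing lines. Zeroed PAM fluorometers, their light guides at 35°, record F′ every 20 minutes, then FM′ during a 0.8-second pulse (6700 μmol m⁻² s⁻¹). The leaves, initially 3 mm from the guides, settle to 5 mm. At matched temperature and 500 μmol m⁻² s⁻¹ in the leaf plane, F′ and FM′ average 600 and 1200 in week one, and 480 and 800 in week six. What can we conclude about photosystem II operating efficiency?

Let's put the ratio on the board first. Operating efficiency is 1 − F′/FM′, giving 0.50 in week one and 0.40 in week six. The method was developed largely on flat green leaves, and assumes that fluorescence comes mostly from photosystem II, that the tissue stays still during the pulse, and that the pulse closes nearly all reaction centres. Restrained birch leaves fit the first two assumptions well.

Could the extra 2 mm distort the ratio? It reduces the collected signal, but F′ and FM′ are measured within a second of each other, so they share a geometric factor that cancels in a zeroed instrument. If geometry alone took FM′ from 1200 to 800, we would expect F′ to be 400, whereas we have 480. Ambient light is matched at the leaf, too.

Distance also weakens the pulse, so we should check saturation. To restore an efficiency of 0.50, the true FM′ would have to be 960, requiring a new underestimate of about 17%. Even a roughly halved pulse delivers over 3000 μmol m⁻² s⁻¹ to a leaf operating at 500. We would expect that to cost roughly a few percent of FM′, well short of what is needed.

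We can conclude that operating efficiency in the measured patches fell from about 0.50 to 0.40, a relative decline of about 20% that the settling does not explain. Electron transport fell proportionally if absorptance and light partitioning between photosystems stayed constant. These readings alone do not identify the physiological cause, and we cannot treat the raw FM′ drop as increased non-photochemical quenching, because that comparison does depend on distance.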